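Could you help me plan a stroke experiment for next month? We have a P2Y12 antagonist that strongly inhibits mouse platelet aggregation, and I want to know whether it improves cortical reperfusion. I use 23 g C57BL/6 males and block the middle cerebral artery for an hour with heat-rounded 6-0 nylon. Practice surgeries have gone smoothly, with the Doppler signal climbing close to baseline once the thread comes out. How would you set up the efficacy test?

Most people would start by dosing mice under the existing protocol, but your controls recover so well that even an effective antagonist could look inactive. Change the filament first. Dip the rounded end repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry it, aiming for about 5 µg per filament, checked by batch weighing. Collagen activates platelets and should promote thrombosis that outlasts withdrawal. Expect recovery to roughly a third of baseline, giving your drug something to correct. The evidence is preliminary, so confirm a sustained deficit against diameter-matched bare filaments in vehicle-treated mice before testing the drug.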